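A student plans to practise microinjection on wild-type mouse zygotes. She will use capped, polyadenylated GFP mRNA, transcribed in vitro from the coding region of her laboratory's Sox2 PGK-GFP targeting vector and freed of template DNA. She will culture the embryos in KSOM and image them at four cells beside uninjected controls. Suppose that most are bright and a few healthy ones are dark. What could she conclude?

Model answer: An early negative from a marker associated with a developmental gene calls for thought, because integrated reporters can follow their host's schedule, possibly through local enhancers or chromatin. Knocked-in PGK reporters appear around eight cells at Pou5f1 and only in blastocysts at Sox2, so darkness at four cells would say nothing about inheritance of either allele.

That delay needs a cassette being transcribed from a host locus. These embryos receive finished mRNA, which is translated within hours, so there is no host gene whose timing must be predicted. The bright embryos show that the preparation works. She can conclude that the dark ones received little or no intact mRNA, and report the bright fraction at four cells as her delivery rate.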